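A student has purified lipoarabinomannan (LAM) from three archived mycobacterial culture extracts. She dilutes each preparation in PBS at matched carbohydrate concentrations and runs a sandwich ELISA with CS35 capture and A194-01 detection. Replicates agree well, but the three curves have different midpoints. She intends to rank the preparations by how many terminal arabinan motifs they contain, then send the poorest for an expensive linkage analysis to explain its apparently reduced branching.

**1. Can she choose that sample from the existing curves?**

She cannot, because the curves reflect only termini that antibodies can reach. Roughly a third or more of native termini can carry succinate within the epitope, and such esters probably obstruct binding. A weak preparation could therefore be normally branched but heavily esterified. Mild base removes esters while preserving glycosidic bonds, and can bring saturation down to about 8- to 10-fold less LAM. An effect that large could reorder her ranking.

**2. What should she do first?**

She should deacylate half of each stock by adding an equal volume of 0.5 N NaOH at 37 °C. Two hours is a conventional start, but she should compare 30, 60 and 120 minutes and adopt the shortest that gives the full shift. She then neutralizes with equimolar acid and desalts. The other half receives premixed acid and base with identical handling, and all portions are matched by recovered carbohydrate.

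Next she coats CS35 at 10 µg/mL and blocks with 1% BSA. She makes twofold PBS dilutions from about 12.5 ng/mL, taking treated samples three or four steps further and widening any series that lacks a baseline or plateau. After 90 minutes at room temperature, she detects with 250 ng/mL biotinylated A194-01 and streptavidin-HRP. She must keep antibody capture, since LAM stripped of its fatty acids performs poorly when coated directly.

**3. How should she interpret the new curves?**

For each preparation, gain equals native EC50 divided by deacylated EC50. Detection limits need a separate calculation from the blank mean plus three standard deviations. If nothing shifts, she should check recovery and, material permitting, loss of the succinate proton NMR signals near 2.4–2.6 ppm.

Differences that survive treatment are better candidates for linkage analysis. Those that vanish point toward acylation, although they do not prove masking, because base may also disperse aggregates. Support extends only to this pair with cultured LAM in buffer.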